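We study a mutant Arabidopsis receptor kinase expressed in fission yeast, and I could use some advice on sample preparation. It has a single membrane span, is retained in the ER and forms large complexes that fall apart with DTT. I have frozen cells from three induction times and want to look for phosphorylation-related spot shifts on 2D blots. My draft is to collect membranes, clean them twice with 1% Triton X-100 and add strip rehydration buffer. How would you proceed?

I would delete both cleaning steps. Triton can drive anchored, disulfide-linked complexes into bigger clumps that rehydration buffer cannot dissolve, so much of your kinase might never enter the strip. Collect membranes without detergent and extract them immediately in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, allowing an hour at room temperature before clarifying. I am extrapolating from sparse evidence on other proteins, so save the pellet, boil it in reducing SDS and blot it against the same fraction of supernatant before interpreting any shifts.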